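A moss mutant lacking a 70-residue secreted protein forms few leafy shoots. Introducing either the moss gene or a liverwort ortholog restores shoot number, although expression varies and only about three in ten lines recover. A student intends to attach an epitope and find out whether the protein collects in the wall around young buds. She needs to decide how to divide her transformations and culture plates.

A line rescues when its construct encodes an active protein and its expression is adequate. Let p be the probability of adequate expression, estimated from untagged lines. For simplicity, let a equal 1 for a fully active fusion and 0 for an inactive one. All lines of a construct share a, so for n independent lines:

P(at least one rescuer) = a[1 − (1 − p)^n].

With a = 1, reaching 95% requires n = ln(0.05)/ln(1 − p), which rounds up to nine here. With a = 0, no n suffices.

Untagged complementation does not determine a. Neither does tagging the other ortholog, whose packing, charge or processing may differ, nor seeing correct localization, which can survive inactivation. The evidence is too sparse to assign a failure probability, so each construct must be tested.

She should therefore make nine lines each of the preferred fusion, a shorter tag, another position and the tagged liverwort protein, then count shoots against wild type, mutant and untagged complement. Intact secretion without rescue calls for redesign. If only the liverwort fusion works, it becomes her stated surrogate, checked against untagged moss protein by fractionation with compartment and rupture controls.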